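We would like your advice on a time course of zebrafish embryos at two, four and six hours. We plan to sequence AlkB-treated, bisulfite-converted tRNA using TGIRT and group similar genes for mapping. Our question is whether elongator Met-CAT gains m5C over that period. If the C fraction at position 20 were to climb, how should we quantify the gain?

Find out whose Cs they are before calling it a gain. Met-CAT mixes members encoding C20 and U20, and misread U20 transcripts are the likely source of its retention. List the expressed members and their bases at each time point. Try assigning reads through conversion-proof differences elsewhere, never C/T differences, and count Cs by group, including in matched libraries without bisulfite. Meanwhile, make no m5C call and don't divide by the C20 share, which would exaggerate an artefact. Drop the claim if only U20 members supply Cs, seek independent validation if C20 members do, and label the curve unresolved if they are inseparable.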